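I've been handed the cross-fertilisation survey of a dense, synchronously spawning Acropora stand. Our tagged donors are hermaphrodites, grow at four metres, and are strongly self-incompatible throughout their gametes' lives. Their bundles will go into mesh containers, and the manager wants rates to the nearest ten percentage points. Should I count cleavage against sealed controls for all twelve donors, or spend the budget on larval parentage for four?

Counting assigns every embryo to a single process. Such totals mislead when another process supplies a sizeable share, as when loose polymer particles trapped in cellulose get measured as polymer grafted onto it.

The candidate here would be selfing. In corals that self, it can appear hours late and make up an entire low count despite clean controls, leaving genotypes as the only proof of paternity. But the eggs must accept their parent's sperm at some point, and these donors reject it even as the gametes age. A rare exception wouldn't move a figure rounded to ten points, and this stand should provide plenty of outside sperm.

I'll cover all twelve, score at three hours, subtract the sealed controls and report cross-fertilisation as usual.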